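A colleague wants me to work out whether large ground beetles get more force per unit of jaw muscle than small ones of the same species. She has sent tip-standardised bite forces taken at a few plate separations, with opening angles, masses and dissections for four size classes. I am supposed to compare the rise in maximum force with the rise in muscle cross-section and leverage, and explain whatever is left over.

These readings arose with plates dictating each beetle's gape, and so its fibre length. The best gape may vary with size, so my leftover could merely reflect distance from optimum. One shared curve could enlarge that error if the wide-gaping small beetles were actually nearer theirs.

I will first fit each class's force-angle curve with its own optimum, scale it to one, and divide readings by the predicted fractions. Only then will I compare against anatomy. Because that model assumes size-independent muscle stress, any apparent difference needs confirming with peaks measured directly across gapes.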